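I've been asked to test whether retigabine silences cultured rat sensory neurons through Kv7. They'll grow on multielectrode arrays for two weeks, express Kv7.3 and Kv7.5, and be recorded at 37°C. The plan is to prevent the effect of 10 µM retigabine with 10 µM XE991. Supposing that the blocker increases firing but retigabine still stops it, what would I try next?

Before hunting for other receptors, I notice that the whole argument rests on an off switch whose depth nobody will have measured. Such switches usually turn activity down, and a responsive system can do a lot with what's left. Flies show this when a repressor meant to delay gene knockdown until adulthood holds incompletely: they emerge already impaired, and the harm gets assigned to the wrong stage of life.

My equivalent would be channels that XE991 leaves working. Firing has a threshold, so losing some current could excite the neurons, and enhancing the rest could silence them. Even a dramatic blocker response wouldn't prove full block, and I might wrongly dismiss Kv7.

Kv7.5 happens to be fairly resistant. The standard 10 µM leaves roughly half of Kv7.3/7.5 current, which retigabine can drive past its initial size, whereas Kv7.4 scarcely recovers. That comes from transfected cells, and other labs' experience is uneven, so I must check these neurons.

I'd voltage-clamp sister cultures at −20 mV in vehicle, XE991, then both drugs. If current rebounds, I'd deepen the block and see whether rescue fades. I'll pursue other targets only if silencing outlasts verified, near-complete block.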